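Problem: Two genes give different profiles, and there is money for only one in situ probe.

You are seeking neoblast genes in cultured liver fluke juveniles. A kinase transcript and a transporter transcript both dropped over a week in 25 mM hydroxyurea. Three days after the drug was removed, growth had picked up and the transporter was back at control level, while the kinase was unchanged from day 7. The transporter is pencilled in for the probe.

Explanation: The ranking may be backwards. With an exposure this long and strong, renewed growth does not show renewed division. Expect EdU-positive nuclei still to be scarce on day 10, which makes the kinase the better fit. A transcript that returns without the dividing cells more likely reflects general growth or relief from drug stress.

Remedy: Hold the order until you have made three checks.

1. Pulse treated and untreated worms with EdU for the 24 hours before sampling on days 7 and 10.
2. Assay nanos and argonaute beside both genes, expressing everything relative to untreated worms of equal age.
3. Compare worms kept for seven days with and without serum. Serum withdrawal cuts labelled nuclei to roughly a fifth without any drug, so a neoblast transcript should also be lower.

Choose the kinase if it follows the markers and EdU remains suppressed. Little is known about recovery beyond this regimen, so trust your own pulse. If labelling and the markers have returned, the transporter becomes the better choice.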